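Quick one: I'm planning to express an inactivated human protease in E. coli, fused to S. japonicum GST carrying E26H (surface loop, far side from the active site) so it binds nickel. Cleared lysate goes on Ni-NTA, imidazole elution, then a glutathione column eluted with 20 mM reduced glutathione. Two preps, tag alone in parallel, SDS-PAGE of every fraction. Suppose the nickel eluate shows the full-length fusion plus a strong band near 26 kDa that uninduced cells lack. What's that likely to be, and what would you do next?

It appears on induction, binds nickel and is the size of GST, so it should run beside your tag-alone control. Host nickel binders such as SlyD run nearby, but would be in uninduced cells too. With your protease inactivated, the likely sources are host proteases clipping the linker or translation stopping early.

Could E26H spoil glutathione capture? That's unlikely for a surface change far from the binding site, and your tag-alone run will show it binding. Expect the glutathione column to recover both species, so it won't remove the small one.

The band is most likely free GST(E26H). I'd confirm it with an anti-GST blot, and include cells boiled directly in sample buffer to see whether it arises before or after lysis. If after, work cold and fast with protease inhibitors. If before, try shorter induction at about 18 °C or change the linker. Then polish by size exclusion, or, since GST dimers can pair a free tag with a full fusion, cleave off the tag and remove it on glutathione resin.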